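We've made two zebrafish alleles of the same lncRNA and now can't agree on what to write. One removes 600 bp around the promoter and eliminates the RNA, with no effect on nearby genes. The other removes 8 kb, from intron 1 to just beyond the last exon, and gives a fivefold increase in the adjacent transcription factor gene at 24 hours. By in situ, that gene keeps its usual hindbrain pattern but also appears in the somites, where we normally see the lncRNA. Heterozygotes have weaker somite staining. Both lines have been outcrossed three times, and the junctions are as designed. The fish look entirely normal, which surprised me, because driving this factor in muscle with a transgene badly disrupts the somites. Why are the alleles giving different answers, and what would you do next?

The 8 kb deletion probably creates a fusion transcript. It leaves the lncRNA's promoter and first exon but removes its polyadenylation signal, so somite transcription can splice into the neighbor, assuming that lies downstream on the same strand. If the neighbor is divergent, an unannotated antisense RNA that lost its end could do likewise. An untranslatable fusion would explain the normal fish. Less likely, the deletion redirects a somite enhancer to the neighbor's promoter.

Run RT-PCR at 24 hours from lncRNA exon 1 to the neighbor's exon 2, sequence the product and check its reading frame. For other arrangements, compare wild-type and mutant RNA-seq coverage on each strand across the interval. Add 5' RACE on dissected trunks, since starts at the neighbor's own promoter would favor enhancer capture, and stain for protein if you have an antibody.

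I'd write that the lncRNA is dispensable for neighboring gene expression, based on the promoter allele, and describe the larger deletion as a probable gain of transcription in cis.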